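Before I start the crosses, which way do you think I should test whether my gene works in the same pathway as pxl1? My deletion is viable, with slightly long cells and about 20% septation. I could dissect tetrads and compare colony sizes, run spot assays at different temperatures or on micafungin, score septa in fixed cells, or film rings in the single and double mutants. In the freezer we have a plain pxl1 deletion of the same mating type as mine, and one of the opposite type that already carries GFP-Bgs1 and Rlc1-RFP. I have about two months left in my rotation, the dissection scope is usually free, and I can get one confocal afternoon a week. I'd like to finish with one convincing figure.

I'd cross to the opposite-type tagged strain this week, dissect tetrads, and build the figure around septum scoring in untagged progeny. That cross can give you all four genotypes with and without tags, whereas the plain deletion would need an extra cross first.

Dissect 30 to 40 tetrads at 25°C and photograph the colonies. Genotype by PCR if the deletions share a marker. Check how GFP-Bgs1 was built, since it is often an insertion at leu1 covering a separate bgs1 deletion, so you may have two loci to follow. Use untagged siblings for colony sizes and scoring, because GFP-Bgs1 partly suppresses the ring sliding and septation defects of pxl1Δ and could make the double look misleadingly mild. Your plain deletion shows how severe pxl1Δ should be.

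Count septated, multiseptate and abnormal cells in wild type, both singles and the double, using 200 or more cells from each of three log-phase cultures. A double resembling the worse single supports a shared pathway, while one much worse than the combined single defects suggests parallel functions. Tetrads, Calcofluor images and counts make your figure by about week five.

Spot assays at 25, 30 and 36°C are a cheap addition, with micafungin if growth differences are subtle. Save filming for the last few weeks, and only if the counts suggest a ring defect, since your confocal time allows few replicates. For that, keep siblings with Rlc1-RFP and untagged Bgs1. If the double is dead, confirm that this holds without tags, and make the tetrads and terminal microcolonies your figure.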